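A silty soil wetted to 60% of its capacity can be too dry for earthworms, although artificial soil at that percentage suits them. Its fine pores hold water tightly, so the standard recipe overestimates what the animals can get.

A fluorescent redox sensor offers a second case. Joining it to glutaredoxin can shift its half-oxidation potential, possibly by straining it, and the original calibration then reads too oxidizing. In each case, the material changes while the rule stays put.

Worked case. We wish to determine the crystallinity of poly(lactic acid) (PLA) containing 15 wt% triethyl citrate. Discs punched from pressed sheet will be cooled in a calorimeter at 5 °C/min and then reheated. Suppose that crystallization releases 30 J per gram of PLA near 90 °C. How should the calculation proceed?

The customary link between temperature and crystal form belongs to an unmodified material, and may impose its behaviour on this one. Neat PLA corresponds to the artificial soil and the unfused sensor. Its rule selects α′, at 79 J/g, giving 38%. If the crystals are α, at 103 J/g, the truth is 29%.

There is reason for suspicion, because PLA plasticized with polyethylene glycol can form α below 100 °C. Its pre-melting exotherm can also come from α′ formed unobtrusively on reheating. Citrate needs its own check and, unlike the sensor, calls for identifying a structure rather than recalibrating a constant.

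Collect X-ray patterns after identical cooling and during reheating. Any new α′ should appear as low-angle shoulders on existing α reflections. Choose each step's enthalpy accordingly, and until then report 29–38% for the cooled material.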